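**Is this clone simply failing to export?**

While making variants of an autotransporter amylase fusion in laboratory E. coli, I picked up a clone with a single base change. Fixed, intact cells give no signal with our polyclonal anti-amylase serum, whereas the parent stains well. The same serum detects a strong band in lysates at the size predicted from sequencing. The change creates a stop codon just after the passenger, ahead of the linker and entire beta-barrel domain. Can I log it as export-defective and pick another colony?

You can, and picking another colony is the sensible next step.

A strong band with dark cells deserves more investigation when an amino acid has been replaced within the passenger of an otherwise complete autotransporter. Such a protein may reach the surface in an altered conformation that the serum no longer recognizes, while still blotting normally once denatured. You would then want protease treatment of intact cells or a separate epitope tag to establish where it is.

What decides your case is the position of the stop codon. The passenger's sequence is unchanged, but the protein ends before the beta-barrel that it needs to cross the outer membrane. The band at the predicted size agrees with that truncation. You therefore have a passenger made without its translocator, and dark cells are just what that should produce. Constructs lacking the barrel are commonly used as export-defective controls for this reason.

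Record the clone as expressed but export-defective because the barrel is missing. Keep a stock as a negative control, and sequence the replacement before using it.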